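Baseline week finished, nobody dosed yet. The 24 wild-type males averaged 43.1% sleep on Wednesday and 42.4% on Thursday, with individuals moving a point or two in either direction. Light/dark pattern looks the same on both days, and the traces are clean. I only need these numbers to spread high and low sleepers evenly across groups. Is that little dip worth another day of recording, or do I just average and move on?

Average the two days and move on. A dip of 0.7 percentage points is about ten minutes of sleep in 24 hours, well within ordinary daily variation. With clean traces and a stable light/dark pattern, a third day is unlikely to change your allocation in any useful way.

To spread the sleepers evenly:

- Rank the mice by their two-day mean.
- Split the list into consecutive blocks the size of your number of groups, such as six blocks of four for four groups.
- Randomly assign one mouse from each block to each group.
- Check that body weight, original cage and rack position are reasonably spread too.

Keep each mouse's baseline mean for the final analysis, since using it as a covariate usually tightens the treatment estimate.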